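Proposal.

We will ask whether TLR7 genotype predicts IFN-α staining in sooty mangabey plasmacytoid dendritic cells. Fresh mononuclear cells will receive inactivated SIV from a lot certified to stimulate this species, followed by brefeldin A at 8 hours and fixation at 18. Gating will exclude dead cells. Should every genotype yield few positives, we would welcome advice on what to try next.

Review. A dud stimulus would be most people's first guess, but your lot is certified.

My concern is the long gap between triggering the cells and recording anything. Early effects can be erased in such gaps. A transcript initially held back by a protein synthesis inhibitor may later catch up, probably through stress signals and missing repressors, and appear never to have been affected.

Likewise, cells that secrete their interferon and stop before your block will look silent, and you could abandon a real genotype effect.

Mangabeys induce IFN-α strongly within 2 hours and shut down ahead of rhesus macaques. Move brefeldin A, at 10 µg/mL, to 2 hours, preferably from the outset, and process blood without delay. If staining stays weak, measure mRNA in unblocked cultures at 2, 4, 8 and 18 hours before proposing a signalling defect.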